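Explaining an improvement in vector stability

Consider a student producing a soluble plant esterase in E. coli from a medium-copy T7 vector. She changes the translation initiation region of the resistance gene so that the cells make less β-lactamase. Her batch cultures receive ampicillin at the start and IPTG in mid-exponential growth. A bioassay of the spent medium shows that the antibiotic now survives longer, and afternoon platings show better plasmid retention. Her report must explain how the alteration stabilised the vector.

It is natural to join the two observations into a chain, in which less enzyme leaves more drug and more drug restrains plasmid-free cells. Yet they may be separate consequences of one alteration. Cells making less β-lactamase bear a smaller burden and may be outgrown more slowly. Although that saving looks trivial beside esterase production, it should not be dismissed, because a weakened marker can improve retention just as much in medium that never contained ampicillin.

The student must therefore include antibiotic-free cultures. She grows the original and altered vectors in both media, inducing one set and leaving a matching set uninduced to see how much loss depends on expression. She samples when IPTG is added, at intervals of a few hours, and after overnight growth. The intermediate samples matter because plasmid-free cells can ultimately dominate with either vector.

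Each sample is spread on selective and plain agar. The selective plates must kill the host without losing carriers, which for a weak marker may mean 20 µg/mL ampicillin in place of 100 µg/mL. She then calculates two quantities for each medium and time.

Retention = selective colonies ÷ plain-agar colonies, corrected for dilution.

Gain = altered-vector retention − original-vector retention.

Her conclusion rests on the two gains in the induced cultures. A gain that fades when ampicillin is withheld points to selection. An undiminished gain cannot be the work of the drug. She checks this reading by measuring how long the medium remains above the host's minimum inhibitory concentration, an interval that half-lives predict poorly. Selection may end before most of the esterase is made.

An undiminished gain should be described as independent of selection and probably caused by reduced burden, although the experiment does not demonstrate that mechanism. Before the control is available, burden is the leading hypothesis and antibiotic survival is a finding of its own. Faster growth, higher yield, lasting stability and benefits for other proteins would each need separate evidence.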